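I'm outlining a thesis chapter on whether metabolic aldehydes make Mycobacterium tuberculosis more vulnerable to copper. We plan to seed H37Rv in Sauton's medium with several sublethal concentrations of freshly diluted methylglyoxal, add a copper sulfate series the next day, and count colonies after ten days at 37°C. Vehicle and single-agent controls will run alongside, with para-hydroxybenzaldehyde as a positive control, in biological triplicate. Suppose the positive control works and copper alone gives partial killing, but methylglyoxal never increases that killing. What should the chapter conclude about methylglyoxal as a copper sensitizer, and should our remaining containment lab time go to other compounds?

What would this negative result rule out? The positive control shows that the assay can detect sensitization. Partial killing by copper leaves room to see more. Citrate and asparagine in Sauton's bind copper, but enough evidently remains active. Fresh dilution makes a decayed working solution unlikely.

Is methylglyoxal still there when the copper arrives? I doubt it. Asparagine is the nitrogen source, but it also supplies tens of millimolar amino groups that can react with a dicarbonyl. The bacteria detoxify methylglyoxal too. A sublethal dose has a whole day at 37°C to disappear, and the cells have time to recover. Does the positive control cover this? No. Para-hydroxybenzaldehyde is a much less reactive aromatic aldehyde, so it could persist where methylglyoxal does not.

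What about the glycerol? Its metabolism can generate methylglyoxal, which may raise the background in every arm. But added doses approaching toxicity should still exceed that background while they last. Timing worries me more.

So what would I change? I would repeat the experiment with methylglyoxal and copper added together, keeping the overnight pretreatment as a comparison and the same controls. I would also measure free methylglyoxal over a day in sterile Sauton's. That needs no containment time, though it will miss clearance by the cells.

For now, the chapter should conclude only that methylglyoxal given a day earlier did not increase copper killing in this medium. I think a false negative is a substantial risk, although I can't be sure that overlapping exposure will sensitize. Give the next containment slot to simultaneous dosing before moving to other compounds.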